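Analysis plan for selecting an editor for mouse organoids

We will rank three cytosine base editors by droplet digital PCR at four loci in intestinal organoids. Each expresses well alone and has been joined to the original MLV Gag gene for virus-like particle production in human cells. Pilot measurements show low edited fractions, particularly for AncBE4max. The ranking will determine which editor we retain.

Rank the editors only after testing each fusion with human codon-optimized Gag. Native Gag can restrict fusion supply, so an immediate ranking could mistake poor packaging for weak catalysis.

We will produce native and recoded pairs concurrently, with identical amino acids and helper, and measure editor-to-p30 ratios by ELISA. Following dose curves, edited fractions will be compared at equal p30, paired by locus. Joint increases in loading and editing will indicate limited supply. Because support extends only to AncBE4max and excludes organoids, we will verify each gain and report rankings by formulation.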